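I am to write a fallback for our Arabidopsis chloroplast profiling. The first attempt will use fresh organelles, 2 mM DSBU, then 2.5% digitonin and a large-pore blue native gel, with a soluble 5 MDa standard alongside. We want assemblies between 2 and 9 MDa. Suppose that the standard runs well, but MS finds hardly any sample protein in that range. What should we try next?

The usual suspect would be pores too tight for large particles, but a standard running well at 5 MDa would clear the gel of blame.

I am more struck by the order of work, in which we preserve first and extract afterwards. A preservative that bonds adjacent molecules cannot tell where one complex ends and the next begins. In densely packed material, it probably builds something too extensive for a mild detergent to disperse.

Our dense material is the thylakoid, and digitonin does recover less as DSBU rises. The assemblies could be sitting in the pellet while we conclude that they fell apart, and adding more cross-linker would make things worse. My instinct would be 5% digitonin or 2% dodecyl maltoside, but the first doesn't overcome the resistance and the second brings out little above 2 MDa.

So the fallback is 1 mM DSBU followed by 1% SDS, trusting the links to keep subunits together. We will extract for 20 minutes at room temperature, spin for two minutes at 20,000 × g, and run the same gel without Coomassie, using 0.1% SDS in the cathode buffer. Because such lanes can stain faintly, I will judge recovery by summed iBAQ intensity and cross-link counts in the 2–9 MDa slices.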